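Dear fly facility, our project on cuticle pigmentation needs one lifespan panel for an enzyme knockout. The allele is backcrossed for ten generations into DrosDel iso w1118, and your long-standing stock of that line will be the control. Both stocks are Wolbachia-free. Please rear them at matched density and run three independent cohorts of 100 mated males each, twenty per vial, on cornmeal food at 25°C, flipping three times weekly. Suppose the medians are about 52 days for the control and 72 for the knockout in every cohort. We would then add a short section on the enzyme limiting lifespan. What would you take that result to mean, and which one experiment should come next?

We would be looking at a reproducible gain of about 38%, too large to blame on sampling. Backcrossed comparisons were built to isolate chromosomal differences, and they work when everything else is shared and the control is healthy. Ten generations give us most of the genetic match, apart from the region flanking the allele. Matched density, sex, food and flipping cover husbandry, and Wolbachia is excluded.

What we have not matched is stock history. The knockout has recently come through crosses, while the control has been kept separately for years. Such stocks can carry persistent infections, including Nora virus, that pass through contaminated food and egg surfaces and can shorten life without obvious illness in young flies. Backcrossing does not guarantee equal loads once the lines are separated, and three cohorts from the same stocks would simply reproduce any difference.

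That makes us ask which median is unusual. At 25°C, 72 days is within reach of healthy males of this background, while 52 is on the low side, although food and laboratory conditions prevent a firm benchmark. We could therefore have a normal knockout beside a compromised control. A pigmentation enzyme could plausibly affect ageing through catecholamine metabolism or melanization, but these curves would not distinguish that from unequal infection.

A rescue or second allele would address linked variants, but would bring in another stock with its own microbial history, so even an agreeable result could mislead us. Bleaching embryos removes surface-transmitted agents while leaving the genotypes unchanged, which tests the concern directly.

We would read this as a real difference between stocks and hold the claim that the enzyme limits lifespan. An infected, short-lived control is a serious but unproven risk. Next, we should repeat the panel with both stocks re-derived from bleached embryos, given the same defined gut bacteria, and confirmed free of Nora and other common fly viruses by RT-qPCR.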